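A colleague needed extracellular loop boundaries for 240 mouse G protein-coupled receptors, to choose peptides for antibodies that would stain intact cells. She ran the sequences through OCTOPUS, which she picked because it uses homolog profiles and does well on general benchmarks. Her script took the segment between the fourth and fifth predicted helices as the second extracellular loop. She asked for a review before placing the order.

The order should wait until the helix assignments are checked. One missed early helix, or a signal peptide counted as a helix, shifts the numbering and can make the script select a cytosolic loop.

Her reasons for choosing the tool say little about these receptors. General benchmarks remove similar sequences, while a family can trigger the same error repeatedly. Even a respected profile method can miscount about half of a receptor collection.

She should remove signal peptides, constrain the resulting N-termini to be non-cytosolic, and test several different algorithms on well-characterized receptors from each large subfamily. Loops should then come from curated topologies or a consensus that weights predictors by their measured accuracy, between 0 and 1, and experimental evidence by about 20. Split votes and counts other than seven need inspection.

Results vary between laboratories, so her tool may prove adequate, but she needs that local test to know. A correct count does not establish correct boundaries either, so she should compare the chosen loops with available structures.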